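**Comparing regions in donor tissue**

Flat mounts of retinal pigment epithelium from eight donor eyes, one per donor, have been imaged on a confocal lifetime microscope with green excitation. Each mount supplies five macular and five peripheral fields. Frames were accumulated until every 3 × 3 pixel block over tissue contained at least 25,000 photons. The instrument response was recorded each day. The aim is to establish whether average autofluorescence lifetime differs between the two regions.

The choice of analysis depends on how many photons enter each fit. In living eyes, a pixel kernel may contain only a few hundred. Summing photons over each cell then tends to give longer mean lifetimes than kernel fitting, perhaps because sparse histograms underrepresent the slow decay.

Here every block contains at least 25,000 photons. At such counts the late part of the decay is well sampled, and the two approaches are expected to converge. The question also concerns regional averages, which gain little from cell segmentation. Standard kernel fitting is appropriate.

1. Mask out tears, folds and bare glass, applying the same criteria to every field.
2. Load the instrument response for the day of acquisition.
3. Fit two exponentials to each 3 × 3 block by maximum likelihood. Hold the fitting window and background treatment constant across regions.
4. Confirm that reduced χ² is near one and that residuals show no systematic pattern.
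5. Scale the amplitudes so that a₁ + a₂ = 1, and map τm = a₁τ₁ + a₂τ₂.
6. Average each map, then average the five fields from each region of each eye.
7. Subtract the peripheral value from the macular value for every donor. Report the mean difference with its 95% confidence interval. For eight roughly normal differences with standard deviation SD, this is the mean ± 2.365 × SD/√8.

The donor is the unit of replication, however many blocks were fitted. State the kernel size, estimator and typical counts alongside the result.

Experience with the offset between kernel and whole-cell fits is mixed across laboratories. A quick local check is to fit the summed decays of several hand-outlined cells and compare them with the map. Close agreement is expected at this brightness.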